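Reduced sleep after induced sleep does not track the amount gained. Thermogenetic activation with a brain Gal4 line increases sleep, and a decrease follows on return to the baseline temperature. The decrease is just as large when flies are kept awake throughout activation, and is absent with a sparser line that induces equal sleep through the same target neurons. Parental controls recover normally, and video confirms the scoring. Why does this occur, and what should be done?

The decrease is most likely an aftereffect of activating other neurons in the broad Gal4 line, and is not compensation for extra sleep. It occurs without any sleep being gained, and equal sleep induced through the same target neurons does not produce it. The controls and video make heat alone and scoring errors unlikely. Suspect the ventral nerve cord first, since many brain drivers also label it, and cord cells can be responsible for the later drop while brain cells induce the sleep. The additional cells may promote lasting arousal, or be sleep-promoting cells that become less active after prolonged stimulation.

Repeat the same heating protocol with and without tsh-Gal80, including parental controls for both. Confirm with GFP that cord signal disappears and the target neurons stay labelled. Test whether Gal80 changes each phase separately, relative to baseline and controls. If induction stays comparable but the decrease vanishes, the decrease requires tsh-expressing cells, probably in the cord.

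The source may differ between drivers. If the decrease remains, block Gal4 in the target neurons, using Gal80 driven by the sparse line's enhancer or a matching LexA, and confirm with a reporter. If it survives this too, other cells are responsible, and can be narrowed down by comparing the two expression patterns and testing regional Gal80 lines.

If blocking the target removes the decrease, the broad line may simply drive those neurons harder, since sleep can saturate before neuronal activity does. Test both lines at about 27, 29 and 31°C, or double the sparse driver's dose. This is also the easiest fallback if no suitable Gal80 exists.

Meanwhile, use the sparse line for conclusions about the target neurons, and report the decrease as a driver-specific aftereffect, without calling it negative rebound or evidence of reduced sleep need.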